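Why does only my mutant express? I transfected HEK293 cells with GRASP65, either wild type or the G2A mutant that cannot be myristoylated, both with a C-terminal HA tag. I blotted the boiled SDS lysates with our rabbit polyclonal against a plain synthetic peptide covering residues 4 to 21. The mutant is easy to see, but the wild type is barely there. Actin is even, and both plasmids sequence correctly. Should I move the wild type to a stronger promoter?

Best answer: Probe for HA before recloning. Your wild type may be expressed perfectly well. A serum against an unmodified N-terminal peptide can be almost blind to the myristoylated protein, even when it is polyclonal, the sample is denatured, and Gly2 lies outside the immunogen.

Run dilutions of both lysates with each antibody. If wild type gives strong HA signal but weak serum signal relative to G2A, the serum is missing it, and you should quantify with HA. Evidence for this effect is thin and sera may differ, so test yours.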